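# Dialysing solute binding proteins after a flat thermal shift screen

A recombinant solute binding protein that tightly binds a common metabolite can show no thermal shift after ordinary purification, yet shift by about 10 °C after exhaustive dialysis. Accepting the first screen then means missing the true ligand. The evidence is thin, resting mainly on the arginine-binding protein AotJ of *Pseudomonas aeruginosa*, expressed in *E. coli* and purified by nickel affinity.

Ligand carried over from the host is a possible cause, since tight binders can stay loaded through purification and release their ligand slowly. However, excess ligand should normally stabilise even a loaded protein, and dialysis may instead remove an interfering substance such as imidazole or nickel. Dialysis addresses both possibilities, so do not skip it on equilibrium grounds.

## Procedure

1. Screen 20 µL of 20–40 µM protein with 2 µL of 5× SYPRO Orange and 2.5 µL of 10–20 mM compound, a workable mixture giving about 1–2 mM final.
2. If the screen is flat, run four consecutive dialysis steps with strong agitation, then screen again, including the original compounds. This can reveal missed binding and costs a few days and some protein. Four steps are neither a known minimum nor a guarantee.
3. If it stays flat, consider dialysing into 6 M guanidine hydrochloride and refolding through two consecutive dialyses. This can yield active protein but is not a proven improvement. Faulty refolding creates its own false negatives, so confirm a cooperative melt before rescreening.
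4. Follow up shifts above about 2 °C by isothermal titration calorimetry (ITC), including related compounds. Shift size is a poor guide to affinity.

## Similar proteins

How often dialysis rescues a screen isn't established. Weaker binding, or a ligand absent from host and medium, makes carryover less likely but leaves interference possible. By default, give the extra dialysis to any binding protein whose screen is flat.

If your conclusion depends on the cause, split one preparation between usual and exhaustive dialysis, matching buffer, time and temperature. Melt both with and without likely ligands. A lower baseline melting temperature with a new or larger shift suggests carryover. A new shift with an unchanged baseline suggests interference. Equal, clear shifts mean the usual preparation suffices.

## When to stop

Ordinary purification is enough to identify a ligand when a clear shift is confirmed by ITC. A stoichiometry near one, with accurate concentrations, means further dialysis adds little. If the preparation responds strongly to one ligand, flat results with related compounds suggest selectivity, which ITC can check.

If nothing responds, dialyse and retest. If the protein stays unresponsive, even after any refolding, leave its ligand unassigned and widen the panel.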